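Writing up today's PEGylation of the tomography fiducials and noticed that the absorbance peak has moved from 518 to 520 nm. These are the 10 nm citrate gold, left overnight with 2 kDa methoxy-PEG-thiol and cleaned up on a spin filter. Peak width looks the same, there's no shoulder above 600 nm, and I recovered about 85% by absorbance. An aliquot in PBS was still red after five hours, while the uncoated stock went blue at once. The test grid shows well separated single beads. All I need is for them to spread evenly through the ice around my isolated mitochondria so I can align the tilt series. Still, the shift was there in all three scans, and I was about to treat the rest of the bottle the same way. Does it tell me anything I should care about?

No, nothing is wrong. A 2 nm red shift is what you'd expect when PEG-thiol replaces citrate and changes the refractive index at the gold surface. Aggregation would broaden the peak or add a shoulder, and your PBS test and grid both show stable single beads.

Go ahead with the rest of the bottle, keeping the same PEG-to-gold ratio and splitting it across spin filters so they never run dry. Store the beads at 4 °C and don't freeze them.

Before plunging, exchange an aliquot into your mitochondrial buffer so that adding it doesn't cause osmotic swelling. Adjust the concentration on the first grids to give roughly 10 to 20 beads per field at your tilt series magnification.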